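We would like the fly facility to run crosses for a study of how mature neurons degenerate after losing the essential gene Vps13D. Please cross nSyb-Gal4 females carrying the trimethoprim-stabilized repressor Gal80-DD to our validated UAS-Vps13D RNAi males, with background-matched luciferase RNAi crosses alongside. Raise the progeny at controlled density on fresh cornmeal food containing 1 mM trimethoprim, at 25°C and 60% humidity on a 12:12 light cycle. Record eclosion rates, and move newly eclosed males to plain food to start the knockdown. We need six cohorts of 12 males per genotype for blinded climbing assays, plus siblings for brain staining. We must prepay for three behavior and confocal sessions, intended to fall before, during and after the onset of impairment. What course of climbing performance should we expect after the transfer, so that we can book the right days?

The schedule assumes that knockdown starts at the transfer, but these males will take their last dose of trimethoprim as larvae. They then wander, empty their guts and spend four to five days at 25°C without eating. Gal80-DD protects them only while enough drug remains in their neurons, and nSyb-Gal4 is active as the adult nervous system is being built.

Could the larval dose last? A pupa voids nothing, so some drug may well persist. But it can also be metabolized, or pass into the Malpighian tubules and gut to leave with the meconium, so drug retained in the animal need not be available to the brain. I see a substantial risk that Gal80 is degraded and RNAi begins during metamorphosis. If plenty carries over instead, knockdown could lag the transfer by days. Either way, I can't treat transfer as time zero.

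I am less worried about the drug failing in the vial, since the food is fresh and density is controlled. The luciferase crosses cover background and the antibiotic's general effects. They cannot reveal early knockdown, however, because their hairpin has no target. Eclosion rates would catch pupal death, but a fly can emerge with damaged neurons.

If repression lapses early, I would expect climbing to be poor at the first test or to fall within days, possibly leaving no unimpaired session at all. That could look like rapid degeneration while really being a developmental defect. If repression holds, I would expect normal climbing followed by a decline as existing Vps13D turns over and damaged mitochondria accumulate, perhaps over weeks. I lean toward some knockdown before eclosion, but have little confidence in any particular date.

So I would hold the prepayment and run one small pilot with this feeding schedule, including a cross to a UAS fluorescent reporter. I would examine larval, late pupal and newly eclosed brains on an ordinary fluorescence microscope, and test the RNAi males' climbing every two or three days from day one. If the brains stay dark and climbing starts out normal, we can book around the decline we observe. If they light up before eclosion, no booking dates will make this a study of mature neurons, and we should move to temperature-sensitive Gal80, which does not depend on feeding.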